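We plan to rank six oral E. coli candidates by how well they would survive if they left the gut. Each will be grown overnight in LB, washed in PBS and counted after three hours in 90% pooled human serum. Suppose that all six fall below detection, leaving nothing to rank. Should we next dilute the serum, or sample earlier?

Both changes adjust the exposure, while leaving alone what the cells lived on beforehand. Feeding establishes states that can outlast a wash, so a response that seems missing may belong to the culture. Mammalian cells raised on high glucose, for instance, show almost no disulfide-linked p53 after peroxide, probably because they undo the bonds quickly. Moving them into buffer for the treatment doesn't recover the signal, but growing and treating them in low glucose does.

Your six strains would all enter serum with a rich-broth past. A gentler challenge might separate them, yet you could still be ranking cells that die more readily than they would after life in the gut.

Change the growth step first. For unknown reasons, a probiotic E. coli that serum kills after LB can multiply in it after glucose minimal medium. Wash each starter, dilute it 1:100 into both LB and M9 with 0.4% glucose, and grow for 16–24 hours to a matched phase. Keep the 90% serum, and rank each strain on its highest survival. Limited mouse evidence suggests that fecal cells behave like the minimal-medium ones, so, if you can, confirm your favourites with bacteria washed straight from the feces of singly colonized mice, without culturing them.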